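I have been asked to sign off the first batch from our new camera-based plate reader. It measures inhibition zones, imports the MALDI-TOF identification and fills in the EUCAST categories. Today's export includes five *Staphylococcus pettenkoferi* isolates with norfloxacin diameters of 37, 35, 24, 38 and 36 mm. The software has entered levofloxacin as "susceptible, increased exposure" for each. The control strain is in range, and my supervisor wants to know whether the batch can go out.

My first instinct is to check the camera against callipers, but an accurate 24 mm would still mislead me. The software applies the 17 mm cutoff for the whole genus. This species usually gives about 36 mm, so a levofloxacin-resistant isolate can shrink to 22–25 mm and still pass. I need to compare each diameter with what is normal for the species. Four look ordinary, while one falls 12 mm short. I will hold that isolate's levofloxacin entry, measure its minimum inhibitory concentration and report from that.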